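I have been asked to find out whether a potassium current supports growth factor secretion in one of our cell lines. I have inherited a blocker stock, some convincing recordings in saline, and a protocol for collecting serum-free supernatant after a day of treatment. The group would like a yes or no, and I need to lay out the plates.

My first thought is to copy the dose from the recordings. But what would I say if secretion stayed flat? I would not know whether the current had been blocked. A drug can lose much of its activity after minutes in medium, serum or no serum, so making it fresh does not settle this.

I therefore need rig time first. I will prepare doses from the recording concentration up to several tens of times that, each in fresh saline, in our medium warmed for 15 minutes, and in medium left on cells all day. Under voltage clamp, I will calculate percentage block as 100 × (1 − current with drug / current without), using plain medium as a control.

The day-old samples will set my top dose, which must still block strongly. I cannot guess it, since little is known about how widely this loss occurs. If the usual dose holds up, I will keep it. If I go higher, I will add a second blocker, cell counts, another secreted product, and a line with related channels but no target.

Without verified block, I will report flat secretion as inconclusive.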